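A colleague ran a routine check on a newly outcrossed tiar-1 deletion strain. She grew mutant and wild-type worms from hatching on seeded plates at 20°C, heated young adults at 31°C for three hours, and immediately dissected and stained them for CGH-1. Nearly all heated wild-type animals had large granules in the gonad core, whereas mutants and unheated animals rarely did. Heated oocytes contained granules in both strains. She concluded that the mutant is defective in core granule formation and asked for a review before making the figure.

Images like these arise because heat drives CGH-1 into granules in both the core and the oocytes, and the two sites have different requirements. Large core granules depend on TIAR-1, while oocytes can form CGH-1 granules without it.

The same pattern can appear in normal worms raised at 24°C, as germline reporter strains often are. Her animals grew at 20°C from hatching, however, and the wild-type cores responded well. That explanation does not apply, and her reading is right. She can finish the analysis in the usual way.

1. Record the genotypes, growth conditions, adult stage and heat treatment in the methods. State that dissection was immediate, since these granules fade over about four hours of recovery.
2. Set the size cutoffs using representative heated and unheated wild-type images, then hold them fixed for all groups.
3. Code the image files so that the scorer cannot see genotype or treatment.
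4. Assign one core per animal to the large, small or no-granule class. Leave out perinuclear P granules, which are present without stress.
5. Score the oocytes in a separate column, so that their response does not mask the core defect.
6. Plot the proportions with animal counts and confidence intervals. Compare the fraction with large granules between the heated genotypes, for example with Fisher's exact test, and use independently grown batches for the usual biological replicates.

Her controls behave as they should, with large granules in nearly every heated wild-type core and very few unheated ones. She has no reason to change the rearing conditions or increase the heat dose.

The figure can say that the deletion impairs formation of large CGH-1 granules in the gonad core under this treatment. Any claim about protection of embryos would need its own viability measurement.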